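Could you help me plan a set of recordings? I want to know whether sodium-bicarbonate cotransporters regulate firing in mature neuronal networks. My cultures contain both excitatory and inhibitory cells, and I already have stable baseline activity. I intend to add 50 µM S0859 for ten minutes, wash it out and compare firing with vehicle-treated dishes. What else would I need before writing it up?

Make transporter knockdown or deletion your main experiment. At 50 µM, S0859 can eliminate postsynaptic GABA-A responses within minutes while sparing glutamatergic currents, so firing could rise through disinhibition alone. Vehicle and washout cannot reveal that.

Evidence for this block is limited, so check your cultures. In tetrodotoxin, puff isoguvacine at several holding voltages before, during and after treatment. If the current-voltage slope falls beyond vehicle rundown, match that loss with gabazine and remeasure firing. Credit the transporters only if a manipulation that preserves GABA-A conductance reproduces the drug's effect.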